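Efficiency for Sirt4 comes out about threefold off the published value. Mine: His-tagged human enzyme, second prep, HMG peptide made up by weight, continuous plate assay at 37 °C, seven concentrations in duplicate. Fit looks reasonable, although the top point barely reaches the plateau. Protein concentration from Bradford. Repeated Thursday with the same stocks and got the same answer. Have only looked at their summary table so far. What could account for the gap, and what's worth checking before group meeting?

My best bet is that you and the authors measured under different conditions. Threefold is a fairly ordinary gap between labs for Sirt4, and Thursday's repeat shows good precision but would reproduce any error in your stocks. Read their methods first, comparing peptide sequence and length, NAD+ concentration, temperature, pH, construct and readout. Check also that their efficiency refers to peptide rather than NAD+. If something substantial differs, one run under their conditions is the best test.

Readout matters because HMG peptide can make Sirt4 hydrolyse NAD+ without deacylation. Even after blanking, nicotinamide release may overstate product two- to threefold, though the factor may vary with sequence and conditions. That could explain the gap if the higher value is uncorrected nicotinamide release and the lower reflects deacylated peptide. If so, compare nicotinamide with HPLC product in the same reaction.

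Next I'd suspect your two concentrations, especially if your value is low. Lyophilised peptide is often only 60 to 80% peptide by weight, which inflates the apparent Km. Get the net content from the supplier, amino acid analysis or A280 if it has Trp or Tyr, since extra hydrolysis would inflate a nicotinamide endpoint. Bradford can also be well off for an individual protein, so check A280 with the calculated extinction coefficient, and run a gel for purity, watching for a chaperone band near 60 kDa. Peptide at 70% and enzyme overestimated twofold would together explain nearly the whole gap.

The prep could also be partly inactive, as Sirt4 aggregates readily. Compare it with your first prep if any remains. If they differ, spin or gel-filter the enzyme and measure again.

The marginal plateau matters less, because kcat/Km depends mainly on the low end of the curve. Check the confidence interval, make sure you have points below Km, and subtract a no-peptide rate, since background can inflate a slow enzyme's activity. On the next plate, add two higher concentrations, and try doubling NAD+ and, separately, any coupling enzymes. If the rate rises, that component was limiting.

Before group meeting, I'd do the reading (including the table footnotes), the A280 and gel, and the peptide content check. If the gap survives those, present your value with both sets of conditions and readouts alongside it.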